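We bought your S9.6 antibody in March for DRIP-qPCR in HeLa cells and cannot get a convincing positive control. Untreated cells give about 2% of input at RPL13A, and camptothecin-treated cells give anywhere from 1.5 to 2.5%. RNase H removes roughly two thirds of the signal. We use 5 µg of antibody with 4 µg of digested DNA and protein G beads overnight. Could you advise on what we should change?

Your DRIP appears to be working: 2% of input at RPL13A, mostly removed by RNase H, is a reasonable positive control in itself. Camptothecin is an unreliable one, because its effect is transient and can go either way depending on the locus. We would keep your antibody and DNA amounts and make these changes:

1. Add a negative locus, such as SNRPN or EGR1, and a second positive, such as TFPT or CALM3. Roughly tenfold enrichment over the negative is convincing, and you can check this on leftover eluates.

2. Strengthen the RNase H digestion, since incomplete digestion is the likeliest source of the remaining third. Try 20 to 40 units per 4 µg overnight at 37°C, alongside a mock digest, aiming for about 90% removal.

3. If the negative locus is as high as that residual signal, suspect background binding. Incubate overnight with antibody alone, add beads for just two hours, and wash three times. If only positive loci resist digestion, try RNase III to remove double-stranded RNA, which S9.6 also binds.

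4. If you need a camptothecin response, try 10 µM for 5, 10 and 30 minutes, testing both promoters and gene bodies. Rinse all dishes with PBS and allow about 15 minutes in warm, drug-free medium before lysis, so that topoisomerase I can reseal the DNA. Immediate SDS lysis can hide an increase, probably because it leaves nicks that let nearby hybrids unwind during extraction. Compare both harvests once to check the timing in your cells.

For a more dependable biological control, 100 µM DRB for two hours should lower the signal by blocking transcription.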